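Materials sold under one specification can differ in ways it never mentions. In cereal analysis, two lots of amylase with equal labelled activity can leave very different amounts of wholemeal starch undigested, while kit controls barely move. Possibly something in the flour hinders certain lots.

Likewise, preparations of the milk protein lactoferrin can bind similar amounts of iron yet differ greatly in their ability to inhibit yeasts, probably because some contain potent protein fragments. In both cases, the result follows the source.

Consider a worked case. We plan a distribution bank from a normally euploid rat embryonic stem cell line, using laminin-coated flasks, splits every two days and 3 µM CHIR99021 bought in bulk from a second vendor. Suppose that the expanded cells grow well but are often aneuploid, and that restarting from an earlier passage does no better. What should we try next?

Both attempts share a replacement material, whose unlisted properties would affect every restart. The inhibitor corresponds to the amylase or lactoferrin, and good growth to the reassuring kit controls. Blaming the line could mean discarding sound vials.

Test the inhibitor next. Despite comparable stated purity, another vendor's CHIR99021 can double aneuploidy or worse within about three passages, possibly through impurities. Reorder the original product, and divide an unexposed, karyotyped vial between media differing only in inhibitor source. After at least three passages, score about 55 metaphases from each. If euploidy is lower with the bulk product, rebuild the bank from unexposed cells in the original one.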